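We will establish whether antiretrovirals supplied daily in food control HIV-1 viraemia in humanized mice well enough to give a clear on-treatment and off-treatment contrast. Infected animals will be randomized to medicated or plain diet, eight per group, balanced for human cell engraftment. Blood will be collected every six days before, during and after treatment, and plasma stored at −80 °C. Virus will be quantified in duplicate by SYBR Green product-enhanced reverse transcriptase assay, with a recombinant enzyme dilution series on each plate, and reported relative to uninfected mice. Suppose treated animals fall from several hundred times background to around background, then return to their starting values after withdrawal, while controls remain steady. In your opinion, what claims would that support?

Your assay measures virion reverse transcriptase activity, and its floor is set by the background in mouse plasma. It could miss residual virus that a sensitive RNA assay would detect. That matters for claiming complete suppression, but it cannot create a fall of several hundredfold, so it leaves your intended contrast intact.

Drug carried over in plasma could also inhibit the assay, which the enzyme standards would not reveal. However, nucleoside and nucleotide analogues need intracellular phosphorylation, and integrase inhibitors act on another enzyme, so the usual combinations should interfere very little. A non-nucleoside inhibitor acts directly, although it would need to block over 99 percent of activity after dilution to explain the whole fall. If you use one, spike enzyme into treated plasma to check recovery.

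With steady randomized controls and a return after withdrawal, you could claim that the medicated diet reversibly suppresses plasma viraemia by roughly two orders of magnitude or more, to around the assay's background, and that infection persists and rebounds. That gives you a clear on-treatment and off-treatment contrast, with timing resolved to about six days. It would not establish clinically undetectable viral RNA, absence of replication in tissues, or true latency as the source of rebound.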